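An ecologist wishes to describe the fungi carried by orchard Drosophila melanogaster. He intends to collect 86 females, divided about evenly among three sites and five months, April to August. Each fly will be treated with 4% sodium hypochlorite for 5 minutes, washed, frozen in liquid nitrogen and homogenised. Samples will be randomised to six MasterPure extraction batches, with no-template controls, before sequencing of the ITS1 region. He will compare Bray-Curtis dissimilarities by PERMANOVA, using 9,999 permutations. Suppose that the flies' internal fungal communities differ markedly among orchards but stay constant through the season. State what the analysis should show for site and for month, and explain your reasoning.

PERMANOVA asks whether flies sharing a site or month have more similar fungal profiles than expected under shuffled labels. With 86 flies spread about evenly, there are roughly 29 per site and five or six per site and month combination. The two factors are thus nearly independent, and an orchard difference should not masquerade as a seasonal one.

Extraction batch deserves consideration because a single fly supplies little fungal DNA, so reagent contaminants or uneven lysis could shift its profile. To create a false effect, however, batches would have to track site or month, and randomisation makes strong alignment unlikely. To hide the site effect, batch variation would have to overwhelm differences stipulated to be marked. Contamination on that scale should be evident in the no-template controls. Modest batch effects would mostly add residual scatter, and batch can be included in the model.

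The bleach treatment raises a second question, since surviving surface DNA could add a seasonal signal from airborne spores, while excessive penetration could destroy internal DNA. Five minutes in 4% hypochlorite followed by washing should remove most external material, while the cuticle of an intact adult largely protects the gut and crop. Any modest loss would apply across all groups and is unlikely to erase large orchard differences.

The analysis should therefore show a significant site effect, with flies clustering by orchard and a p-value possibly reaching the minimum of 0.0001 allowed by 9,999 permutations. Site should explain well above its chance share of roughly 2% of the variation. With site in the model, month should be non-significant, with a pseudo-F near 1 and an R² of roughly 5% or less, and no site-by-month interaction is expected. Apart from the usual 5% chance of a false positive in each null test, the results should reflect communities that differ among orchards and remain stable through the season.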